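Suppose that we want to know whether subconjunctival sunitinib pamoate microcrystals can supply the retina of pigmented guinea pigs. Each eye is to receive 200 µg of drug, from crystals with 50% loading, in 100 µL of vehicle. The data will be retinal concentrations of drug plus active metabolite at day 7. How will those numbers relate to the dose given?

The planned volume is twenty times what the dose requires. For dose D, loading L and solids concentration C, volume is D/(L × C), so 200/(0.5 × 80 µg/µL) gives 5 µL.

A retinal reading equals the dose, times the fraction present in the retina that day, divided by tissue mass. Treating volume as a convenience assumes that this fraction stays constant. In albino rats and rabbits it does not, falling roughly 5- to 20-fold with large blebs. In pigmented guinea pigs, that needs checking.

Greater uptake by conjunctival vessels and lymphatics is one untested explanation, and backflow through the puncture is another. Both favor less fluid, so the choice does not depend on which is right.

To isolate volume, give identical drug and excipient masses, freshly mixed, in 5 or 100 µL to several animals each. Verify equal delivery from the needle, and assay swabs of the site. Substantial drug there shows leakage, while clean swabs cannot prove vascular clearance. Keep the convenient volume if day-7 levels match tightly, and adopt the higher-yielding one if they clearly differ.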